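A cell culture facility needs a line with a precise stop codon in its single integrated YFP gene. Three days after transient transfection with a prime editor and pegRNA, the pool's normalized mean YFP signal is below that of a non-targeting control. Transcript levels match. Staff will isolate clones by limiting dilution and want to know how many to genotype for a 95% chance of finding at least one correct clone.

If a fraction e of cells carries the edit and all clone equally well, n clones all fail with probability (1 − e)^n. Thus n = ln(0.05)/ln(1 − e), rounded up.

Everything depends on e. Nickase targeting can itself reduce protein while sparing mRNA, leaving a fraction s of the signal. The treated-to-control ratio is then roughly s(1 − e), so fluorescence loss exaggerates e and shrinks n.

Suppose e is 0.12 and s is 0.85. The apparent efficiency is about 25%, suggesting 11 clones when 24 are needed.

To separate the terms, transfect editor with non-targeting guide (N), editor with pegRNA (P), and reverse-transcriptase-free Cas9 H840A with the same targeting guides (K). Harvest at about 72 hours. Then s = K/N and e ≈ 1 − P/K, provided that effects multiply, both enzymes share s, and edited copies are dark.

Because that estimate is unvalidated, deep-sequence DNA harvested alongside. Set e to the proportion of aligned reads with exactly the desired stop, counting indels as failures, and calculate n from that.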